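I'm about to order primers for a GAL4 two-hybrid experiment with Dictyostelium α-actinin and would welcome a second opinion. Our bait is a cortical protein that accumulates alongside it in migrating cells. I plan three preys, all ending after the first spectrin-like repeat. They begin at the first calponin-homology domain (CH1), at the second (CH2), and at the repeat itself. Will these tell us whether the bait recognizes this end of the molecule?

Add a fourth prey with the same end, beginning just beyond CH2's first helix as placed by a structural model. Your two longer designs share that helix, while the shortest could lose part of a site spanning the junction, so all three might miss a real partner. In the related β-spectrins, losing CH1 alone can leave binding feeble, whereas losing this helix too can make it robust. For α-actinin that is an extrapolation, so keep your intact constructs. Compare the preys with and without the helix over 0–200 mM 3-aminotriazole, including low doses, and check expression and bait specificity.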